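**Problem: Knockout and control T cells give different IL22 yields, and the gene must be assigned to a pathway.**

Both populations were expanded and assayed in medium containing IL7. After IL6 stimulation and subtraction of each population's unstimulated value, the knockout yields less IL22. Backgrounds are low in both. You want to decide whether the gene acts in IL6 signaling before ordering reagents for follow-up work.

**Possible cause:** The subtracted values contain the IL6 effect plus any cooperation with IL7. Losing IL7 responsiveness could therefore resemble an IL6 defect. Low backgrounds do not exclude this, because IL7 can enhance IL22 induction while being nearly inactive alone. This behavior is documented in just one lymphoma line, so verify it in your control cells.

**Action:**

1. Wash both populations into IL7-free medium.
2. Give each 0, 1, 10 and 50 ng/ml IL6, with and without maintenance IL7. Include positive controls throughout.
3. Measure IL22 and viable cell numbers at 24 hours, and at 48 if survival permits.
4. For each genotype, calculate the gain over matched unstimulated wells without IL7 (A) and with it (B). Repeat per viable cell and across independent preparations.

**Interpretation:** A reduced A supports a defect in the IL6 response. An intact A with a smaller B − A points toward cooperation with IL7. A difference that disappears per viable cell suggests survival or growth. If withdrawal impairs the positive control, shorten the assay before assigning a pathway.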